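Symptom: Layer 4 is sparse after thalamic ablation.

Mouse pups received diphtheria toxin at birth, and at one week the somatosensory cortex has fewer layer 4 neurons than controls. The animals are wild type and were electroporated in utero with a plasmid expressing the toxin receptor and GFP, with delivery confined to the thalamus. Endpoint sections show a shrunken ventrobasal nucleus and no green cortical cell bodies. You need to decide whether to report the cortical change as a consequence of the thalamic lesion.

Report the deficit as secondary to the thalamic lesion, and quantify it in the ordinary way.

A blank cortex at the endpoint can mislead when a Cre driver activates a receptor allele that every cell inherits. In those crosses, cortical cells may express enough receptor to die at dosing, yet show no reporter a week later. That possibility calls for a reporter map at the dosing age and daily staining for death. Your animals received the receptor gene only in the thalamus, however, and ordinary mouse cells are highly resistant to the toxin. Cortical neurons had no source of receptor, so that extra work is unnecessary here.

Count each layer in strips of equal width at matched positions, blind to treatment. Use toxin-treated littermates electroporated with GFP alone as controls, and express survival as 100 × ablated count / control count. Treat each mouse as one replicate, and give the extent of its thalamic lesion. These counts establish the deficit, while leaving open whether the missing neurons died or changed identity.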